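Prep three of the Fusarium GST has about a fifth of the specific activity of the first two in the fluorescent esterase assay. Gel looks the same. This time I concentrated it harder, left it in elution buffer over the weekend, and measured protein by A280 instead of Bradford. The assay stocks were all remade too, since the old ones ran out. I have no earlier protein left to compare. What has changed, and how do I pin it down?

My best bet is that the protein partly aggregated or oxidised from the harder concentration and the weekend in elution buffer, neither of which need show on a reducing SDS gel. But the protein measurement and the stocks changed too, and you can check all three in a day.

1. Check the concentration first. Spin for 10 minutes at top speed, then run a Bradford and a 240 to 340 nm scan against the actual elution buffer. Imidazole, oxidised glutathione, nucleic acid and aggregates can all inflate A280. Signal at 320 nm suggests aggregates, and A260/A280 well above 0.6 suggests nucleic acid. If you loaded the gel by calculated mass and the bands matched, this cannot explain fivefold.

2. Test the stocks without enzyme. Measure the pH of the complete reaction, because unneutralised GSH can acidify it, cutting both activity and, with umbelliferones, fluorescence. Check the GSH with Ellman's reagent, and hydrolyse some ester in alkali to confirm its concentration. Compare a product standard and the blank rate with your old records. A weak standard points to pH or reader settings, and high starting fluorescence to hydrolysed ester. Remake anything suspect.

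3. Try rescuing the protein. Treat an aliquot with 5 mM DTT for 30 minutes, desalt it, and assay it beside untreated and desalted-only samples. Recovery with desalting alone means buffer interference, while a need for DTT means oxidation. If neither helps, run gel filtration. A large void peak indicates aggregation, and the dimer peak may still be fully active.

If yours is a class A GST and the ester is methylumbelliferyl acetate, also assay desalted protein with 0 to 5 mM GSH, each level against its own blank. These enzymes can cleave it slowly without GSH, and GSH speeds some up but suppresses others. Carryover from a glutathione elution, or fresh GSH replacing an oxidised stock, could therefore lower the rate of healthy protein.

If it remains unclear, make a small fresh prep and assay it straight off the column, desalting first if you elute with GSH. Good activity clears the stocks. Then split it to compare hard concentration, a weekend in elution buffer, both and neither.

In future, exchange the buffer on the day of elution, stop at the earlier concentration, and flash-freeze aliquots in 10% glycerol, keeping some as a reference for every new prep or stock.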